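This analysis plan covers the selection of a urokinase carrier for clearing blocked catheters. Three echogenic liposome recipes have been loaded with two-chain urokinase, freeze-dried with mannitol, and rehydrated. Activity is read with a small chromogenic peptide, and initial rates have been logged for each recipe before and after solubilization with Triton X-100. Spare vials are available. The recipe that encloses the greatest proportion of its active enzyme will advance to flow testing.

We will first silence external urokinase with excess PAI-1 and treat the surviving activity as our endpoint. Rehydrated membranes may admit the peptide while excluding proteins, so ranking recipes by their gain on solubilization could reject a well-loaded but permeable carrier.

Each recipe will supply four volume-matched aliquots: untreated (A), inhibited (B), solubilized in 0.5% Triton (C), and solubilized then inhibited (D). Each treatment will last five minutes. Active PAI-1 will start at threefold molar excess over total enzyme and increase until B levels off.

Recipes will be ranked on 100 × B/A, with 100 × D/C listed as background. A persistent signal in B will not be grounds for rejecting a run. Acceptance requires nearly complete inhibition of free urokinase, and protection will be credited only where D lies well below B.

This approach comes from one tPA formulation, and findings elsewhere are inconsistent, so the analyst must verify substrate access for every recipe. C will be adjusted for Triton's effect on free urokinase. Where adjusted C clearly exceeds A, the score becomes 100 × [1 − (A − B)/C].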